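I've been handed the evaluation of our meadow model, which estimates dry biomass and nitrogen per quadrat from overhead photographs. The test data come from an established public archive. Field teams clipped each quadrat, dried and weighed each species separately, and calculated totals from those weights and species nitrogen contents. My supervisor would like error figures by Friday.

I could score immediately, but one clover weight with a lost decimal would inflate both references, and a few could stretch my agreement limits severalfold. Before viewing predictions, I'll look for impossible quadrat yields, compare each species with its usual weights, and verify the sums. I'll check suspects against their photographs, correct only with independent evidence, and recalculate both totals. Lush plots stay, and irreparable records go. Friday's table will show mean absolute error and limits (mean difference ± 1.96 SD) against both archived and corrected values, with every change listed.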